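Dear student,

An ingredient can matter enormously and still do little when you add it, if the medium has been providing it all along. Microbiologists meet this when testing compounds that carry iron into bacteria. The protein digest used to enrich their medium can deliver iron by the same route, so cultures given no carrier grow well and a useful compound looks worthless. Any routine supplement can thus turn a control into a treatment.

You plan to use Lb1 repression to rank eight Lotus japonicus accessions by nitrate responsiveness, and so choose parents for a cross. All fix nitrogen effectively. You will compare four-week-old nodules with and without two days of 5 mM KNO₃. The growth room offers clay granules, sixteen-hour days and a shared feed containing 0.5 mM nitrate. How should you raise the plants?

The shared feed would be your protein digest, included for the plants' welfare but acting on the very process you score. Your fold changes would probably come out too small. Worse, if accessions differ in their response to low doses, the most sensitive could have the least transcript left to lose, and you might rank it as indifferent.

Good nodulation is no reassurance. Nodules form at 0.5 mM, yet two days at that level can remove over half of the Lb1 transcript. I can't give you a figure for continuous feeding, or for each accession.

Happily, your interfering ingredient is known and easily omitted. Use nitrogen-free Broughton and Dilworth medium from inoculation, and let the nodules feed the plants. For the final two days, split each accession among 0, 0.5 and 5 mM KNO₃ and a 5 mM KCl control. Harvest together, and score each against its own nitrate-free plants.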